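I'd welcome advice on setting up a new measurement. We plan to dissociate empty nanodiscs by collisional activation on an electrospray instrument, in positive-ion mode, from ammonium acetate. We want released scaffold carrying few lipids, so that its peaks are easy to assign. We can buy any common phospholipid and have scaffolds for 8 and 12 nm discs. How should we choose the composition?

You are about to predict what survives drying, and it is natural to do that by counting possible salt bridges and hydrogen bonds. Be careful, because bonds that are strong in principle probably contribute little when the relevant groups lie outside the main contact.

A scaffold chiefly touches lipid tails. If that governs retention on your instrument, choosing phosphatidylcholine (PC) for its lack of net charge could leave you with crowded spectra, while ruling out a better lipid.

The evidence comes from a different method, negative-ion laser desorption from droplets (LILBID), and is thin. There, anionic headgroups add nothing: dioleoyl PC, phosphatidylglycerol (PG) and phosphatidylserine are retained about equally. Small scaffolds and short saturated PG give lower counts, while PC stays high across chain types. Electrospray or positive ions could change that order.

So run a small screen. Make 12 nm discs of PC and PG, each with dimyristoyl and dioleoyl chains, check them by size exclusion, and count adducts at identical activation settings. If the pattern transfers, dimyristoyl PG should give the fewest. Then try whichever wins at 8 nm.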